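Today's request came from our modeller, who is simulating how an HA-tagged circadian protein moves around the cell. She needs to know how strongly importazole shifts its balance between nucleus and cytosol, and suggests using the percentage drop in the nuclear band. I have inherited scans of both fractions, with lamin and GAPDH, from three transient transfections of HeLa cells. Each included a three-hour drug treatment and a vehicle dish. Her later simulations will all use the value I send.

Her model will treat my number as pure transport. However, three hours of this drug can also leave cells with less transfected protein, and that would make the nuclear drop overstate the block in every simulation.

What she needs is the fold change in the nuclear-to-cytosolic ratio. Once the markers confirm clean fractions, I will take N = nuclear HA/lamin and C = cytosolic HA/GAPDH, then compute (N/C with drug) ÷ (N/C with vehicle) per transfection. If, say, the nucleus kept 60% and the cytosol 80%, I would send 0.75, where her shortcut gives 0.60. A dimmer cytosol would be compatible with inhibition.

To attribute the shift to import, I must repeat this beside a promoter-matched, HA-tagged protein that stays outside the nucleus. I want nuclear loss exceeding that control's cytosolic decline, signal comfortably above its nuclear background, and no parallel fall in that background.

I cannot borrow a correction factor, because the evidence is sparse and inconsistent across labs. Whole-lysate blots will show whether either protein declines here, and whether they decline together.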